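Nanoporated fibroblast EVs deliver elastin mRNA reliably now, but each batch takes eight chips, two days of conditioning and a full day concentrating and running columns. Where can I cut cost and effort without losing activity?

I'd shorten the conditioning first, then simplify purification, and only then remove chips. Judge each change against your current process by intact elastin mRNA per batch and tropoelastin production in recipient cells.

1. Try collecting only the first 16 hours after poration. EV mRNA can peak before particle release does and fall quickly while the cells still express strongly, so later hours may mostly add poorly loaded particles. Timing may vary with cells and cargo, so on one batch, collect and replace the medium at 4, 8, 12, 16, 24 and 48 hours, and keep the shortest window containing about 80 to 90% of the RNase-protected message.

2. Reduce the collection volume by about a third, provided the cells stay covered and healthy. This directly cuts concentration time.

3. Concentrate only as far as your column requires. Below roughly 100 to 200 mL, run clarified medium through parallel 100 kDa regenerated cellulose spin filters. For larger volumes, tangential flow filtration with a 300 to 500 kDa membrane usually repays the setup cost.

4. Run one larger SEC column and pool a fixed, previously mapped EV window. Self-packed Sepharose CL-2B or CL-4B is cheap and reusable, with loads around 5% of bed volume. For routine culture experiments, five to seven volumes of diafiltration could replace SEC, provided plasmid and soluble tropoelastin carryover stay low.

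5. Get more from each chip. Check that cells cover the active area evenly, then test half the plasmid concentration. A one-third gain in recovered activity per chip takes you from eight chips to six. Pulsing the same cells again is worth a pilot if viability holds.

6. Purify less often. Freeze clarified harvests at minus 80 °C and process three together, after confirming that activity survives one thaw. Store the product in single-use, low-binding tubes with about 25 mM trehalose.

On your next batch, run the time course and save a sample before and after each purification step for RT-qPCR, including no-RT controls. If one filter is losing half your message, fixing that could save four chips by itself.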